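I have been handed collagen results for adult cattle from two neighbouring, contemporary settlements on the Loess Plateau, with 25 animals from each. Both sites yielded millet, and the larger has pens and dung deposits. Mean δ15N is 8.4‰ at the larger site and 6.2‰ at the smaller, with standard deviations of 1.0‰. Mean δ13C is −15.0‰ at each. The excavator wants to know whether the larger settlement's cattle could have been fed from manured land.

Most people would begin by comparing the nitrogen means and treating a clear excess as possible manuring. Before I do that, is there anything I should subtract?

There would be if one herd had eaten more C4 plants. Wild C4 herbs can have higher δ15N than the C3 herbs beside them, by around 2.3‰ in semi-arid northern China and roughly 1–5‰ according to species. A herd eating more of them rises in both isotopes without any manure. The amount to remove is that offset multiplied by the difference in C4 fraction.

These herds both sit at −15.0‰ in carbon, however. They ate C4 plants in the same estimated proportion, so the multiplier is zero. Reports on the offset disagree, and anyone comparing herds with unequal C4 intake should check it in local unmanured plants. Here its size cannot change my answer, and the ordinary comparison stands.

1. I will confirm collagen preservation, including atomic C:N between 2.9 and 3.6, and make sure that no animal was sampled twice.
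2. I will plot the individuals to see that a few odd animals are not driving either mean.
3. If all samples stay in, the difference is 8.4 − 6.2 = 2.2‰. Both groups are adult cattle, so trophic enrichment cancels.
4. The standard error is √(1/25 + 1/25), or 0.28‰, giving a 95% interval of about 1.6–2.8‰.
5. I will request δ15N measurements on charred crops from both settlements, since manured fields should show up there too.

I can tell the excavator that the whole 2.2‰ needs explaining and that manured fodder is a reasonable candidate. Dung-enriched pasture, drier grazing and physiological differences remain alternatives, which the crop values will help us weigh.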